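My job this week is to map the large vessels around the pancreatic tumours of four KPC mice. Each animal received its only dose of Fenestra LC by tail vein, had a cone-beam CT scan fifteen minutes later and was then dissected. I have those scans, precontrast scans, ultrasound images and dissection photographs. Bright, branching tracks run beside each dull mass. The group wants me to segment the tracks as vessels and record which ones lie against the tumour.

A hurried segmentation could include bone or merge neighbouring vessels, so the masks will need the usual inspection. Is there any reason to think they would also capture enhanced tumour?

That problem arises on delayed scans. Fenestra LC is a liver agent, but over about a day it also collects in spontaneous KPC tumours, despite their poor perfusion. Some patches become as bright as liver, and contrast can remain six days later. These mice, however, were scanned fifteen minutes after their only dose. Slow accumulation has had no time to occur, and nothing is left from a previous injection. Even at one hour, this agent mainly shows vessels. The group's reading is right, and I can use the ordinary procedure.

1. I will align each contrast scan with its precontrast scan and mask out bone and any dense gut contents that were already bright.
2. I will measure attenuation in the aorta or vena cava and in nearby muscle, then set a starting threshold between the two, using the same rule for all four animals.
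3. I will place seeds in the major vessels and grow the connected regions along the bright tracks.
4. I will follow each branch in all three planes, separating merged vessels and trimming any spill into liver or spleen. Branches too fine to resolve will stay out of the map.
5. I will locate each mass from the ultrasound images and dissection photographs, since its edge will be indistinct on these scans.
6. I will record which vessels run against it and mark any contact that the resolution leaves uncertain.

The scans in hand were taken at a suitable time for this question. I can deliver the vessel maps from them, with no correction for tumour uptake and no additional animals.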